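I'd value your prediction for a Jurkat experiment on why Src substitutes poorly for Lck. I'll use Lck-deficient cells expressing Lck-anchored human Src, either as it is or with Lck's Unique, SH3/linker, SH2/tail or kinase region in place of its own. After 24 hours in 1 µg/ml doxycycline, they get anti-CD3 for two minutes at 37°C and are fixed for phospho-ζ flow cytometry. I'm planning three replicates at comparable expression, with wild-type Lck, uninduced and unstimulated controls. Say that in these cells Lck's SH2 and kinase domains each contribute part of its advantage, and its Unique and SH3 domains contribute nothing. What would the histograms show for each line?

Let's put phospho-ζ on the horizontal axis and ask what moves each peak. All the Src constructs share Lck's membrane anchor and are comparably expressed, so differences should mainly reflect the swapped regions. At two minutes we are close to the kinase's direct action on the receptor.

We should consider whether splicing damages Src, since a poorly folded or abnormally regulated chimera could hide a real gain. To erase that gain, the damage would have to be about as large as the benefit of the Lck domain. But these kinases are close relatives with the same modular architecture, and the swaps keep SH3 with its linker and SH2 with its tail, preserving the main autoinhibitory pairings. Contacts with the kinase domain could change somewhat, shifting basal activity or the size of a rescue, but wholesale failure is unlikely. Unstimulated samples will expose marked deregulation, and activation-loop phosphorylation would help us check any unexpectedly dead line.

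So we draw uninduced cells at the far left, barely responding to anti-CD3, with induced but unstimulated cells at or a little above that baseline. After stimulation, wild-type Lck gives the largest rightward shift, while Lck-anchored Src gives only a small shift or shoulder. The Unique and SH3/linker chimeras roughly overlay Src. The SH2/tail and kinase chimeras each lie between Src and Lck, with a higher median and more positive cells than Src, but neither reaches full rescue. We can't say from the premise which of those two will be higher.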